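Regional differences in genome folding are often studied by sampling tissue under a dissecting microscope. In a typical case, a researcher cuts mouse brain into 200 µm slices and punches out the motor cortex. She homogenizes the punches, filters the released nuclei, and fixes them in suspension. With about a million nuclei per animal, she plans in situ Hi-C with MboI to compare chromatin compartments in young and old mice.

The standard protocol for isolated nuclei is appropriate, and the slices can remain at 200 µm.

Thickness matters when MboI must act within an intact piece of fixed tissue, as when floating sections are processed before microdissection. Such sections should be about 10 µm thick, a guide drawn from mouse liver, because thicker ones digest poorly. Here the nuclei are released before they meet the enzyme. Each is surrounded by reaction buffer, and the slice serves only to locate the cortex. Cutting at 10 µm would slice through many of the nuclei she wants to recover whole.

She should therefore permeabilize the nuclei with SDS under her usual suspension conditions, quench with Triton X-100, and digest with MboI. She then fills in the ends with biotin, ligates, reverses the crosslinks, shears the DNA, and captures the junctions on streptavidin beads for sequencing.

The routine gel controls apply. Digested DNA should form a shorter smear, and ligated DNA should return to high molecular weight. After filtering and balancing the contact maps, she can compare compartments between ages.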